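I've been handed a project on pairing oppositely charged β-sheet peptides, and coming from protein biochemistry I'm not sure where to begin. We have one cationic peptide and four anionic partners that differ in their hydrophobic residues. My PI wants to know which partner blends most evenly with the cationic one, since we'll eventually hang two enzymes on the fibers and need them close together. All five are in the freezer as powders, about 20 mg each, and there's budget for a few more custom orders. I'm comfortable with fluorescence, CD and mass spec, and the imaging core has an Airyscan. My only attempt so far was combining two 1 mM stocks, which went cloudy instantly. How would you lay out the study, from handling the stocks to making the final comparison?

I'd compare the partners by FRET, backed by unlabeled measurements and imaging, since Airyscan resolves only about 140 nm. Your cloudiness probably reflects rapid charge neutralization and clumping, so start more dilute.

1. Dissolve 1 to 2 mg of each separately in water, adding dilute base for the anionic peptides. Measure concentrations by UV or amino acid analysis, then freeze aliquots. HFIP pretreatment helps with stubborn aggregates.
2. Mix at charge balance, trying 25, 50 and 100 µM in 10 mM phosphate, pH 7.4. If clouding persists, vary NaCl from 0 to 150 mM.
3. Compare CD at 1 and 24 hours with the summed individual spectra. New β-sheet signal suggests coassembly.
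4. Pellet the fibers and quantify both peptides by LC-MS.
5. Order the cationic peptide with a donor and each partner with an acceptor, such as Alexa 488 and 568, at your planned enzyme attachment sites.
6. Dope in 1% of each before mixing. Measure donor quenching against donor-only fibers, with separately assembled, singly labeled fibers combined as your negative control.
7. Image about 50 fibers from each of three preparations, comparing color ratios along and between fibers.
8. Retest the best two with the dyes swapped (three more orders), since a dye may alter each peptide's mixing differently. Your system may be insensitive, but if the swap shifts results as much as the partners differ, rely on the unlabeled CD and LC-MS.

Choose the partner with reproducibly high FRET, balanced incorporation and uniform color. Confirm with the enzymes attached, since bulky cargo can change assembly.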